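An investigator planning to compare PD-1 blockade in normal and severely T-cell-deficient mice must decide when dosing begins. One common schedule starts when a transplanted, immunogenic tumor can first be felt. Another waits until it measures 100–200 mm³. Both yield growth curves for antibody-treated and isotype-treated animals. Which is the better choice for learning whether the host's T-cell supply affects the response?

Such curves arise from a contest between tumor growth and the immune response, and the starting size helps set its difficulty. A just-palpable tumor can be slowed even in a severely lymphopenic host, possibly because few T cells are needed. An advanced tumor can escape in every host. Either way, a real deficit can go unseen.

The later start is preferable provided that controls respond, a point on which laboratories' results diverge. Establish this locally by testing several sizes, including both candidates, against isotype in intact animals. Then compare hosts at the largest size that responds. Equal benefit calls for a sterner test.

Where advanced tumors resist in controls, chemoradiotherapy before the antibody can distinguish the hosts, although the finding then applies only to that sequence. With subcutaneous MC38 or B16F10 in C57BL/6 mice, controls gain from the added blockade and severely lymphopenic animals do not. Early masking is established for MC38, and other models need their own checks.

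Choose the early schedule for questions about early treatment. Otherwise, let the pilot set the size, and retain antibody alone whenever it reliably distinguishes the hosts.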